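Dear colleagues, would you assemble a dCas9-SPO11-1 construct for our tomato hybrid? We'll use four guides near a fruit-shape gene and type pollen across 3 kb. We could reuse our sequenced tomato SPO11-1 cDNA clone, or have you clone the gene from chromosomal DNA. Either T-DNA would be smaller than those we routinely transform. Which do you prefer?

Size usually decides this, but both fit within your working range.

The remaining difference is whether the plant gets to splice the transcript. Supplying a message ready-made can remove variants or regulation that a gene depends on, and sequencing won't reveal the loss.

That may be why a rice cDNA fusion can leave spo11-1 mutants sterile while its genomic counterpart restores seed set. Your existing clone could likewise make a responsive site look inert, although results across labs are inconsistent and tomato may differ.

We prefer the chromosomal gene, with its introns. Please settle its activity by introducing it into a tomato spo11-1 null, obtained through a heterozygote. It should restore seed production relative to dCas9 alone and appear full length in anthers.

For the typing, collect pollen from each parent too, and process a mixture beside your test and wild-type hybrids. Over 3 kb, spurious recombinants could be as common as genuine ones, so remove the mixture's rate from both before comparing.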